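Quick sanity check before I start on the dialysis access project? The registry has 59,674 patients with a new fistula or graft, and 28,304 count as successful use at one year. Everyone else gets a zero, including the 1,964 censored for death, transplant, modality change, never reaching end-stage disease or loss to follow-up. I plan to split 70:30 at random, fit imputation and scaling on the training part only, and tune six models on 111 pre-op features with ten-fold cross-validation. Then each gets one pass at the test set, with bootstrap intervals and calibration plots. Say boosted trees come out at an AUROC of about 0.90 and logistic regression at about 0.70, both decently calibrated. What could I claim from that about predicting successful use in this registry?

Your AUROC responds to anything that ranks recorded successes above zeros, so consider what else the zeros contain. Some censored patients would have had working accesses, but they make up only 3.3% of the cohort and 6.3% of the zeros. Even if they were ranked very differently from other failures, they would shift AUROC by roughly a few hundredths, far short of your 0.20 gap. Rerunning without them would confirm that.

The trees could also pick up recording patterns or a field updated after surgery. With no predictive information at all, your held-out AUROC would be near 0.50, but a leaked outcome would survive the split. A gap this large justifies checking when the top features were entered, although nothing you describe suggests leakage if they really are pre-op. Your preprocessing and tuning keep the test set clean.

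You could claim that boosted trees predict recorded successful use at one year with strong discrimination and decent calibration in held-out patients from this registry, clearly outperforming the logistic model you fitted. With about 17,900 test patients, that gap is well beyond sampling noise. State that censored patients counted as unsuccessful and that this is internal validation, leaving performance elsewhere and clinical benefit untested.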